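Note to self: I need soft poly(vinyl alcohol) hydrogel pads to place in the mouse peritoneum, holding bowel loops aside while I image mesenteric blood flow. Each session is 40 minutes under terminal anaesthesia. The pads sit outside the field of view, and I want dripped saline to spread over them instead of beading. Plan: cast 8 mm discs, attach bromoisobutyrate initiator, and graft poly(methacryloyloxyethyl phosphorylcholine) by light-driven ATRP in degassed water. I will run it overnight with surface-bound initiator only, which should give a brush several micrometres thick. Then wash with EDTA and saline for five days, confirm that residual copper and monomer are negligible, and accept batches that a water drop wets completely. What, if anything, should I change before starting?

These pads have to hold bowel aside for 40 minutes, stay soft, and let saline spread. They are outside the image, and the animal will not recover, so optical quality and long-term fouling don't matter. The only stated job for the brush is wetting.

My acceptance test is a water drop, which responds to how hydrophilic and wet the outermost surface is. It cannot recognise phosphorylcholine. Does that matter, when spreading is all I want? It doesn't, since any clean pad that passes will do the job. Nor should I assume that a water-rich gel would pass without help. Composition alone cannot give me a contact angle, and the little experimental evidence I have to go on suggests that a drop on blotted PVA tends to stand as a shallow dome, whereas a thick phosphorylcholine layer draws it flat. The coating therefore has a real purpose, and leaving out free initiator favours the long chains I want.

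Next I should consider whether anything in the preparation could distort mesenteric flow. Soluble copper and unreacted monomer are the plausible candidates, because they could reach vessels within minutes. The EDTA and saline washes remove them, and I will be measuring what remains. A foreign-body capsule needs far longer than one terminal session, so there is nothing to gain from tuning the surface for chronic implantation.

I will start with the plan unchanged, growing the thick brush overnight and washing for five days. I will use batches with negligible residues that a drop wets completely. I am confident these pads will spread the saline as intended.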